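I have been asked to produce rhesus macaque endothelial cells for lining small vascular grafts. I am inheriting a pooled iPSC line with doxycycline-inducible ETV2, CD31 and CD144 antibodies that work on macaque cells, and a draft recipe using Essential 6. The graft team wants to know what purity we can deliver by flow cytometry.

My biggest decision is what the cells sit in while ETV2 is on. In human cells, that choice can move purity from around a third in LaSR to over nine tenths in plain DMEM/F12, and simply adding insulin pulls it down. Essential 6 looks minimal, but it contains insulin, so I should not adopt it untested.

I will plate on Matrigel with ROCK inhibitor at 100,000, 200,000 and 300,000 cells/cm² to get almost continuous sheets by morning. They will then spend three days in DMEM/F12 with 1 µg/mL doxycycline as the sole additive. I expect to lose cells, and I will rebuild numbers afterward on collagen IV, using endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

I cannot promise a figure yet. Even human results are inconsistent across labs, and a macaque pool may behave differently from high-copy human clones. Matching Essential 6 wells, stained and counted on day 3, will tell me whether the advantage carries over.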